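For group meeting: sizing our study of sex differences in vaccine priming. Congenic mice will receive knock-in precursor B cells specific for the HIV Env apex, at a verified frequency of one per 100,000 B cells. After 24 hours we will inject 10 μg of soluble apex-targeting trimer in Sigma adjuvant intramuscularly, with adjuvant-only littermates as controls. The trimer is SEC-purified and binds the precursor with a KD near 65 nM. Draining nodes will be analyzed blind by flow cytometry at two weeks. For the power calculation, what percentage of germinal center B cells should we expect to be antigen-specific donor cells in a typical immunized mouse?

For donor cells to appear in my gate, they have to reach the draining node, meet intact apex, and win a place against endogenous B cells. The frequency is verified and 65 nM is a respectable affinity, so my first instinct is several percent. But that instinct comes largely from multivalent particles aimed at other epitopes, and I need to see whether it carries over.

A node with a million or so B cells holds about ten precursors at any moment, with more arriving by recirculation. An apex antibody typically binds once per trimer, across the threefold axis, so this soluble antigen is effectively monovalent for those cells and offers little avidity or receptor crosslinking. Meanwhile, far more numerous host cells can recognize other surfaces, especially the exposed, glycan-free base. Any opening or proteolysis in tissue would further favor them by destroying the quaternary apex.

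SEC makes poor starting material a small concern, and congenic transfer makes rejection unlikely. Neither establishes recruitment, though. The adjuvant-only mice will show that the trimer induces germinal centers, yet those could look perfectly healthy while consisting almost entirely of host cells. Both sexes would then sit at the detection floor, and adding mice would do little to reveal a difference.

I therefore expect the typical mouse to be near zero, and would pencil in 0.1% of germinal center B cells or less, with many animals undetectable and an occasional responder. I am fairly confident of a median below 1%, and less sure of the decimal. I would not power the sex comparison on this regimen yet. I would first run a small pilot alongside a multivalent or membrane-anchored version of the trimer, then size the study from the responder fraction and variance of whichever recruits measurably.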